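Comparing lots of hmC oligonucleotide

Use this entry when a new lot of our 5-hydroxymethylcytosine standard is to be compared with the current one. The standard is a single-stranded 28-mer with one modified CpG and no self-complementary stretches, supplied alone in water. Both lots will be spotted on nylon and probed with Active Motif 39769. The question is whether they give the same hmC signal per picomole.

Adjusting these intensities for the opposite cytosine would distort a valid result. This antibody barely detects hmC facing unmodified C in short duplexes, but the standard has no partner strand, so the ordinary blot applies.

1. Spot matched dilution series of both lots, so that you can find the linear range.
2. Include the mC version of the oligo, to reveal cross-reactivity.
3. Fix, probe and image everything on one membrane, to keep conditions equal.
4. Compare signal per picomole directly, and accept the new lot if it agrees within normal replicate scatter.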